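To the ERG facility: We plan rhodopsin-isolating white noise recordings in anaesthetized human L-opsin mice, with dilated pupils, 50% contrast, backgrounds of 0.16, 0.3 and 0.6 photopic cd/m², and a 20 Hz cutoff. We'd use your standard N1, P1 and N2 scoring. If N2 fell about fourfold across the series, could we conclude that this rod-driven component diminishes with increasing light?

Following a named wave across backgrounds is risky if the response can reverse, because the same label then lands on different components. In this strain, a nearly full-sized inverted cone-like waveform can appear at about 2.5 to 10 cd/m². Evidence from other labs is mixed, so if you ever work there, check polarity before scoring and report inverted levels separately.

Your brightest background, though, is 0.6 cd/m². All three lie where the normal rod shape is expected, with N2 at 105 to 140 ms, so your conclusion would stand, although it wouldn't identify the cells that generate N2. We'll score as usual, taking the first 6 ms as baseline, measuring N1 and N2 from baseline and P1 from N1, and plotting all three levels together.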